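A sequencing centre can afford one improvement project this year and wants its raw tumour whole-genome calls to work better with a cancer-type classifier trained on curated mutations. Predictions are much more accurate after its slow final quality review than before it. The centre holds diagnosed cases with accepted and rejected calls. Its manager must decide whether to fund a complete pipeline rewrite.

False calls can cluster in one recurring sequence context, and that single artefact can cause most of a classifier's lost accuracy.

**What should precede the funding decision?** Compare rejected, accepted and training spectra within cancer types, seeking a class inflated throughout, particularly in repeats.

**How is its importance measured?** Withhold only its rejected calls, rerun the same classifier, and divide the accuracy gained by the gain from full review.

**What would favour a smaller project?** A large share, which is not assured and needs held-out confirmation, favours fixing that artefact while retaining full review.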